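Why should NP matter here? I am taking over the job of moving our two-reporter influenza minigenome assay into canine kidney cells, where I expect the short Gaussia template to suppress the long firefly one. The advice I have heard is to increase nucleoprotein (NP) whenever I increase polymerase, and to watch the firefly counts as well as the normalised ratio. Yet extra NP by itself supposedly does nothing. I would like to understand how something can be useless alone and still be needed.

One possible answer is that NP runs short only once polymerase is plentiful. The polymerase copies NP-coated RNA, and a longer RNA binds more NP, so a shortage would hurt firefly most. That fits the pattern, but the cause is unsettled.

The behaviour itself is clear in HEK 293T cells using the untranslated regions of the WSN NP segment. More NP alone leaves both signals unchanged. More polymerase alone depresses expression, particularly firefly, even as the ratio looks more balanced. More of both raises firefly. For my canine cells, I should assume that a flattering ratio is possible, and raw counts will expose it whatever the mechanism.

Since I am changing cells, I will set up baseline, extra polymerase, and extra polymerase plus NP, all at equal total DNA. Each gets the reporters separately and together, in four wells, read at 24 hours. I expect the mixture with PB1, PB2, PA and NP all increased to do best, and I will adopt the one with the most raw firefly in the two-reporter wells.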